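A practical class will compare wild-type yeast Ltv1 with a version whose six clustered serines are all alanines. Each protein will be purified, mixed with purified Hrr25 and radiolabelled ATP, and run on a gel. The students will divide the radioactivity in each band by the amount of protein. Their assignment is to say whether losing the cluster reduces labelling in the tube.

**1. When does replacing a whole cluster mislead?**

It misleads in tests of Ltv1 function in yeast cells, where six alanines leave growth and release normal although three impair both.

**2. Does that problem affect this assignment?**

No. The class measures phosphate transfer between purified proteins. There, Hrr25 labels the triple mutant less than wild type and the full mutant less still, so the extra substitutions hide nothing.

**3. What should the students do?**

They should run the two proteins as planned and read weaker labelling as dependence on the cluster.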